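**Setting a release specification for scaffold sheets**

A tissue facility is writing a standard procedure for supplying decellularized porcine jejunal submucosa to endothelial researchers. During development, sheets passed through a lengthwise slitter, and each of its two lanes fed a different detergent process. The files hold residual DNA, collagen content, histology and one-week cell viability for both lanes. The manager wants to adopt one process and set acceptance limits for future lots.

The natural first move is to adopt the process with higher viability and release lots on DNA and collagen. However, the slitter may have sent smooth tissue down one lane and wrinkled tissue down the other. These regions can look alike in those assays and in histology, yet smooth tissue can support viability some forty points higher. The facility could thus adopt the poorer process and approve sheets that perform very differently. Its existing files cannot settle the choice.

Qualify the processes again before writing limits:

1. Photograph each sheet once the serosa is off, and divide it where the texture changes.
2. Distribute both textures from every animal randomly between the processes.
3. Read viability no earlier than day 7.
4. Take the process difference within each animal and texture, and report its mean and confidence interval across animals. Combine textures only where the differences agree.

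Then name the tissue region in the specification and derive limits from that region under the chosen process. Smooth tissue is a sensible starting point, but the evidence is sparse and does not cover implantation. Confirm its advantage locally by comparing textures processed identically.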